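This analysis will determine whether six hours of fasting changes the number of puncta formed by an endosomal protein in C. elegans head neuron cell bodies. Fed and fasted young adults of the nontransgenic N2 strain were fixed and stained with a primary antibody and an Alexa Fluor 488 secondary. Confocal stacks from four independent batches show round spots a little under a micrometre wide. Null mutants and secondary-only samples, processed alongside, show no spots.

Rationale. Round foci in these cells need extra validation when they are seen through a genetically encoded tag. In particular, mNeonGreen can form largely immobile foci by itself, even from a single copy, which calls for a tag-only strain and a swap to monomeric EYFP. These animals express no fluorescent protein. The endogenous protein was labelled after fixation, so that cause is absent, and the blank null and secondary-only samples support the specificity of the stain. We will count puncta in the usual way.

1. We will replace file names with codes so that the analyst cannot tell which animals were fasted.

2. We will confirm that acquisition settings match within each batch. Stacks with saturation, incomplete cell bodies or damaged tissue will be excluded before decoding, and each reason will be recorded.

3. We will outline the same set of head neuron cell bodies in every animal and subtract local background.

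4. We will set an intensity threshold for each batch using its negative controls, then apply it equally to fed and fasted animals. Size limits will be fixed in advance. Spots will be detected in three dimensions so that none is counted twice in adjacent slices.

5. We will average puncta per cell body within each animal, since cells from one worm are not independent. Spot size, spot intensity and cell volume will be secondary measures.

6. We will calculate the fasted mean minus the fed mean for each batch, then report the average of those four differences with a 95% confidence interval based on the t distribution.

7. We will repeat the count at slightly higher and lower thresholds to check that the conclusion holds.

A consistent difference will be reported as an effect of fasting on the number of detectable puncta containing the endogenous protein.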